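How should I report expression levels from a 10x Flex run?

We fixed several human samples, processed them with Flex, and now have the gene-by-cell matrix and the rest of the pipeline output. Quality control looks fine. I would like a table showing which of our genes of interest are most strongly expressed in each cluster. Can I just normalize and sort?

Best answer: Look at the individual probes first. Most Flex gene counts are sums over about three probe pairs, whose yields can differ more than a hundredfold. A gene carried by one probe can therefore read about threefold lower than an equally abundant gene with three good ones.

Open the raw probe-by-barcode matrix and keep only real cells. Pool your conditions and compute each probe's mean, including zeros. Then calculate r = probe mean / highest probe mean for that gene. Distrust r for barely detected genes.

Consider dropping probes with r below 0.2, using one list for every run. In each cell, divide the sum of a gene's retained probes by the number retained, and then normalize. Dividing by all designed probes would leave the bias intact.

Try cutoffs of 0.1 and 0.3 too. Confirm that dominant probes mark the expected cells and that discarded ones do not mark a rare population.

This adjustment has not been shown to improve accuracy, so build your table from default sums as well and flag rankings that disagree.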